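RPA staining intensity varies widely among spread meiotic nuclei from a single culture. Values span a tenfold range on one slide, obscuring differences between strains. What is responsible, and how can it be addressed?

The likeliest cause is that the nuclei are at different meiotic stages. RPA appears during replication, accumulates as breaks are resected and disappears with repair, so even a well-synchronized culture can span a tenfold range. Co-stain for a stage marker, such as Zip1 in budding yeast, and compare strains within each class. If a mutation affects synapsis, compare across a time course too.

Uneven spreading comes next. Nuclei flatten to different extents and retain different amounts of protein, while incompletely lysed ones admit antibody poorly. Monitor spheroplasting under the microscope, keep detergent and fixative volumes and timing constant, and set limits on DAPI area and morphology before looking at RPA.

Staining and imaging add more variation. Use enough antibody solution to cover the slide evenly in a humid chamber, avoid the edges, and apply flat-field correction. Find nuclei in another channel to limit bleaching, keep exposures fixed and unsaturated, and measure integrated intensity after subtracting local background, because mean intensity falls as a nucleus spreads.

To tell these apart, use your existing images to plot intensity against focus number, DAPI area and position. If bright nuclei simply have more foci, stage is probably responsible. A trend with area suggests spreading, while dim patches of slide indicate staining and dim field corners indicate illumination.

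In budding yeast, especially repair or axis mutants, also check the brightest nuclei for large RPA clumps in DAPI-poor regions. These form even in rad50S cells, which cannot resect their breaks, so they shouldn't be counted as resected DNA. If you find them, keep those nuclei, score the clumps separately and see whether measuring only chromatin outside them narrows the range.

For the strain comparison, report focus number and intensity per focus separately, since they roughly reflect the number of intermediates and the RPA on each. Score about 50 nuclei per stage from each of three independent cultures, and run statistics on the culture medians. It helps greatly to mix in a distinguishable reference strain, such as one carrying a GFP-marked locus, before spreading, so that every slide has its own standard.

If the variation still hides differences, a dmc1 background in yeast lets breaks accumulate unrepaired, although resection becomes abnormally long. If tract length is the real question, measure it directly by Southern blot or S1-seq.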